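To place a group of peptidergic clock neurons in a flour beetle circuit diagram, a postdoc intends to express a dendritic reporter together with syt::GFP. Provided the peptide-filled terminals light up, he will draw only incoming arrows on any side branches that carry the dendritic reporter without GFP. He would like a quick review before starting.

Bright terminals cannot vouch for dark side branches. Larval Drosophila CCAP midline arbors meet his criteria yet make clear-vesicle output synapses, and beetle neurons could conceivably do the same.

He should express nsyb::GFP and syt::GFP in separate animals, stain both alike for GFP and peptide, and compare side branches with terminals within each beetle. Peptide-free regions marked only by nsyb::GFP warrant electron microscopy to confirm output. That reporter also misses parts of the fly arbors, so two blanks leave the question open. Until he checks for synapses, those branches should get dashed outgoing arrows.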